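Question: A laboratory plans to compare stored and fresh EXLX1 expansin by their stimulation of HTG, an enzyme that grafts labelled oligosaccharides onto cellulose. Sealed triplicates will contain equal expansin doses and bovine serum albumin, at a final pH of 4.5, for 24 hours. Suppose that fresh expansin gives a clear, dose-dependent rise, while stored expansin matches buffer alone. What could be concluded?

Model answer: Evaporation during so long an incubation is no concern, since the tubes are sealed. The design does infer a helper's failure from another enzyme's unchanged output, which can mislead if the conditions conceal the help. That happens with HTG at its own optimum, pH 5.5, where even active expansin has no significant effect, for unknown reasons.

These reactions, however, are at pH 4.5, where stimulation is strongest, and the fresh sample would show that the assay responds. Albumin is present, so that response would not be a mere effect of added protein.

The straightforward reading therefore holds. The stored sample would have no detectable stimulating activity at this dose. Run the comparison as planned, and report its activity as below that of the lowest fresh dose distinguishable from buffer.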